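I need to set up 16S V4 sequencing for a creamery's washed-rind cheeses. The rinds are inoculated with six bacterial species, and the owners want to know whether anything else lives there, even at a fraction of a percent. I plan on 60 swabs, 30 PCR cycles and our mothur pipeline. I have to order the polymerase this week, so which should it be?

The usual choice is the highest-fidelity enzyme, with software handling the rest. But fidelity describes base errors, and my bigger worry is chimeras, since a hybrid of two starter sequences could pass for a newcomer. On a simple V4 mock at 30 cycles, Q5 and Phusion can make half as many base errors as AccuPrime but about eight times as many chimeras. UCHIME can let up to half of the chimeras through.

I can't assume that ranking holds for rinds, so I'll measure it. I'll amplify a mock of known sequences, including the starters, with our Q5, AccuPrime and KAPA HiFi, at 30 and 25 cycles, and add the products to a routine run. I'll score reads against every possible chimera of the references with seq.error, count those UCHIME misses, and note yield and denoised error rate.

If a candidate gives clearly fewer chimeras with similar yield and acceptable errors, I'll order it. Otherwise Q5 stays. Either way, all 60 swabs get one protocol, at the fewest cycles that give enough product.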